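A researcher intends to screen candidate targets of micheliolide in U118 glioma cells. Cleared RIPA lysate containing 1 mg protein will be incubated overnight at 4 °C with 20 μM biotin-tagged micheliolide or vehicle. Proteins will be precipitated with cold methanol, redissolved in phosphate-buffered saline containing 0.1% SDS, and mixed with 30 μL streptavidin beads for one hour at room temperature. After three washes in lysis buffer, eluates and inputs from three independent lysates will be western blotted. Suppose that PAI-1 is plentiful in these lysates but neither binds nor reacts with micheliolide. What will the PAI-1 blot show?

Let's follow PAI-1 through the procedure. Micheliolide carries a Michael acceptor, so the probe labels its targets covalently, mainly at cysteines. We've supposed that PAI-1 neither binds nor reacts with the drug, so it leaves the overnight incubation without biotin. To reach the eluate, it needs another route.

Could it cling to the biotin or linker, which the vehicle sample lacks? That could in principle give a misleading probe-only band. But we next precipitate with methanol, which unfolds proteins and leaves most free probe in the supernatant, and then redissolve in SDS. A noncovalent association with the tag would have to survive all that, plus three detergent washes. The same steps should largely break up any complex between PAI-1 and a truly labelled protein. Neither route is likely to give a substantial band.

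Could it stick to the beads themselves, perhaps as aggregates left from the pellet? PAI-1 is plentiful, so even a small retained fraction might show on a long exposure, and 0.1% SDS doesn't always dissolve a pellet completely. However, the RIPA washes should remove most adsorbed protein, and a brief spin before adding the beads would remove insoluble material. More importantly, both samples go through the same precipitation and meet the same beads. This background would appear in both lanes, and we have no particular reason to expect the probe to increase it.

So we expect a strong PAI-1 band at roughly 45 to 50 kDa in both inputs, and little or none in either eluate. Any faint trace should be similar for probe and vehicle, with no reproducible enrichment across the three lysates. The screen should correctly score PAI-1 as negative.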